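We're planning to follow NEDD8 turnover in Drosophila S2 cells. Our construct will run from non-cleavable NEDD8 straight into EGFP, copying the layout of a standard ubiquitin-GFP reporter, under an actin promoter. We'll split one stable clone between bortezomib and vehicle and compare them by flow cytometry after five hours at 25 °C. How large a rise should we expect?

Uneven transfection is the usual concern in such comparisons, but splitting one stable clone removes it.

The less secure assumption is that a tight junction which suits one partner will suit its relative. How well a fluorescent tag matures can depend on precisely what adjoins it and which cell makes it. Wherever most copies stay unlit, the signal can remain near background while the protein builds up.

You are swapping ubiquitin for NEDD8, and those two do differ. Ubiquitin-GFP fluoresces, whereas the direct NEDD8 fusion is almost dark in mammalian cells, probably owing to a folding or maturation defect. It is fully bright in E. coli, so I can't give you a number for flies. I suspect you'll see a smaller rise than the protein warrants, and might wrongly decide that the proteasome hardly touches it.

Make a second construct with an eight-residue spacer before EGFP. In mouse cells, that recovers fluorescence and the protein still turns over quickly. Then settle the matter in S2 cells themselves, with a known fluorescent, destabilized GFP as the standard. Measure all three, with and without inhibitor, by flow and on one blot within its linear range. The fusion bands, near 36 kDa, must rise clearly for the test to mean anything. Divide each change in fluorescence by its change in band intensity. Use a fusion that comes close to the standard, and if both fall severalfold short, take your answer from the blots.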